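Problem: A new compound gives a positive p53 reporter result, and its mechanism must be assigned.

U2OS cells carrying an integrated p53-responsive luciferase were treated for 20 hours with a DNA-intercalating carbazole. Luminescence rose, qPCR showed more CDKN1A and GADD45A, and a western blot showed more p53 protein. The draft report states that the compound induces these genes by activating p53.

Repeat the reporter assay and qPCR in matched p53-knockout cells alongside the parental line. Histone eviction can raise both signals without p53, even while p53 protein accumulates.

1. Pool knockout clones and confirm that p53 is absent after drug treatment.
2. Include etoposide, which leaves nucleosomes intact and should activate only the parental reporter, and CBL0137, which should activate both. Doxorubicin damages both DNA and chromatin, so it cannot separate the mechanisms.
3. Space doses closely, since the response may peak within a roughly threefold range.
4. Normalize to cell number and report treated divided by vehicle and treated minus vehicle. Knockout can lower basal luminescence hundreds of times, so verify that readings exceed background.

If knockout abolishes induction, call it p53-dependent. If induction remains, report a p53-independent component, although p53 may still contribute. Then look for histone loss from chromatin, measuring γH2AX in parallel.

The evidence covers few compounds and cell lines, and laboratories disagree, so check your own system. Until then, describe p53 dependence as untested.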